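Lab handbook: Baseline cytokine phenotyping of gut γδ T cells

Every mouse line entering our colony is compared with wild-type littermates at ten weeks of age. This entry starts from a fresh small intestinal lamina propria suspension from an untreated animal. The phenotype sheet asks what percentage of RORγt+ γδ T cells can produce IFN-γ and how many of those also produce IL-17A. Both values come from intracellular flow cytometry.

The request for IL-17A co-producers makes the priming cytokine decisive. Use IL-23, because IL-12 undercounts that very subset, and unprimed cells yield almost no IFN-γ. Concentrations below are final.

1. Prime with 40 ng/mL mouse IL-23 for 3 hours at 37°C in inhibitor-free complete medium. This readies the IFN-γ response.
2. Supplement with 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin) for 3.5 hours to trigger and trap cytokines.
3. Run monensin-only and unprimed stimulated wells in parallel to show background and dependence on priming. Include a well primed with 20 ng/mL IL-12, since evidence for the gap is sparse.
4. Wash in cold PBS. Stain viability and surface markers, then intracellular RORγt, IFN-γ and IL-17A to resolve both subsets.
5. Calculate 100 × all IFN-γ+ cells in the gate / live RORγt+ γδ cells, and subtract background. Enter both subsets with the stimulus, because capacity depends on conditions.
6. Before recording a negative, confirm IL-23 activity and check Tbet, because IL-17A can appear even when priming fails.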